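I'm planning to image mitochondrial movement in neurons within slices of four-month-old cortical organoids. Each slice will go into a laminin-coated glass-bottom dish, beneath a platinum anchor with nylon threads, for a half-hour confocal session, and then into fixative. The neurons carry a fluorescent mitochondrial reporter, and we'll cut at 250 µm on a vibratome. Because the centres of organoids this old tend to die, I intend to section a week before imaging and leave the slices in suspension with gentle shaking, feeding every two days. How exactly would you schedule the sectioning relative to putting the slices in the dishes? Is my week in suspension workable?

The first thing I wonder is what a week of floating does to a 250 µm slice. Cutting opens the interior to oxygen and nutrients, although it won't revive a core that has already died. That material will probably fall away, leaving some slices as rings or fragments. What you keep is mostly the viable outer tissue, which is where you would look for neurons anyway. Cutting also severs axons and disturbs mitochondrial transport, so several days of recovery should help.

The cut faces may then smooth over, and the slices may thicken or curl. Over many weeks that could restore the diffusion problem, but I expect little of that in seven days. Slices can also stick to one another, though gentle shaking makes this a small risk.

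Next comes the transfer. A slice fresh from suspension won't grip laminin within half an hour, which would matter if adhesion had to keep it still. Here the anchor does that job and also flattens modest curvature. The tissue goes straight into fixative afterwards, so it never needs a lasting attachment. Plating days ahead would encourage cells and neurites to spread onto the glass, shifting your sample towards outgrowth, while restricting oxygen at the very face you image. Confocal depth limits you to cells fairly near that face, which is another reason to let it recover in free medium.

I'm fairly confident that your week in suspension is workable, and I would go ahead as planned. Section on day 0, feed on days 2, 4 and 6, and image on day 7. Move each slice into its dish only when its turn comes, lower the anchor, and allow about 15 to 20 minutes to settle in warm, properly buffered medium. Then record for your half hour between the threads and fix.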